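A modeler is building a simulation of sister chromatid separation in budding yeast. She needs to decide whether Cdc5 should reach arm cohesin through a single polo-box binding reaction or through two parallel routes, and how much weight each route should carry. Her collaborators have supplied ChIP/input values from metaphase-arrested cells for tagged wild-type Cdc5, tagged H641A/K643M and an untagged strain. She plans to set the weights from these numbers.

Write the wild-type signal as W = B + D + A, where B is untagged background, D is docked kinase and A is kinase recruited otherwise. An equally abundant mutant that preserves a fraction e of docking gives M = B + eD + A. Its retained fraction is therefore

R = (M − B)/(W − B) = a + e(1 − a),

where a = A/(D + A) is the weight of the second route.

Thus R estimates a only when e is near zero. H641A/K643M fails that condition. It removes the phosphate pincer but spares the peptide-binding cleft, giving R of roughly 0.5–0.7 even though a is close to zero. The model would acquire a major pathway that does not exist.

Obtain R instead from W517F/V518A/L530A or W517F/H641A/K643M, after repressing a wild-type copy kept for growth. Both alter the cleft and bring R near zero. Since a cannot exceed R, one route suffices. Misfolding could also lower A, so confirm with Scc1 lacking its priming serines. These sizes are approximate, so measure several arm sites before fixing the weights.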